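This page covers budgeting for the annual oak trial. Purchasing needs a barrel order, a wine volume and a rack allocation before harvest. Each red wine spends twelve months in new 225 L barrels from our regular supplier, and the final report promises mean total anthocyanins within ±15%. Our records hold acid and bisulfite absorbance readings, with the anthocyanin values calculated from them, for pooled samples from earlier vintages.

1. Assume a between-barrel coefficient of variation (CV) of 30–50%, ten times that of color intensity. Subtracting sulfite-resistant color leaves a small, variable remainder in aged wine, and pooling hides the spread.
2. Before ordering, compare HPLC or pH-differential results with ours on individual year-old barrels. Their CVs may be 3–10%, although evidence is slight and the cause unknown.
3. Order n = (t × CV/15)² barrels, using 95% t with n − 1 degrees of freedom. Cost follows the CV: 40% requires 30 barrels and 6,750 L, whereas 10% requires five and 1,125 L.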